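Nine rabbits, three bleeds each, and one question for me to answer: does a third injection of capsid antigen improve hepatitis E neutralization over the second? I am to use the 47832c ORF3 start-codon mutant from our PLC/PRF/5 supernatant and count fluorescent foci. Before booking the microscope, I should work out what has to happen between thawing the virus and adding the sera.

My temptation is to thaw and mix, reasoning that no ORF3 means no envelope. But PLC/PRF/5 cells release this mutant quasi-enveloped, with its capsid hidden from antibodies. Even excellent bleeds would look negative, and I would miss any benefit of the third injection.

So I need time to strip it like wild type. I will clarify at 3,220 × g for 7 minutes and keep one tube untreated. The rest gets 10% (w/v) aqueous sodium deoxycholate to 1% final for 2 hours at 37°C, which dissolves the membrane and leaves infectious capsids. Ultrafiltration follows, on a 50,000 molecular weight cutoff polyethersulfone unit at 3,320 × g for 10 minutes. Those are workable settings to begin with.

I will dose by focus-forming units, since the knockout is less infectious per RNA copy than wild type. Strong bleeds should then neutralize at about 1:1,000 or beyond, so my series needs room above that. All 27 sera will go against one stripped, titrated batch, in fourfold steps from 1:20 to 1:20,480.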